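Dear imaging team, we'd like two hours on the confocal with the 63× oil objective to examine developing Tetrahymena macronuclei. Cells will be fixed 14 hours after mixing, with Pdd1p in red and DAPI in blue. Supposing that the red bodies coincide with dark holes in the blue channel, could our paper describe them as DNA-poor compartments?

Thanks for the request. That wording moves from "little stain" to "little substance" on the evidence of one label. A microscope records only what has been labelled, so abundant material that resists staining looks like a cavity.

You very likely will see those holes, but calling them DNA-poor would probably invert the truth. Pdd1p bodies give weak DAPI fluorescence and intense anti-DNA antibody staining, which is best read as concentrated DNA. The reason remains unknown, so we wouldn't rely on another dye from our shelf.

Before booking, please add an antibody against double-stranded DNA, choosing one without sequence preference and from a different species than your anti-Pdd1p. Bring DNase-treated and RNase-treated slides, plus one lacking that antibody so we can check bleed-through. We'll measure both DNA labels within the Pdd1p outlines, expecting the antibody to exceed the nucleoplasm and DAPI to fall below it. Also prepare FISH for an eliminated repeat, which should show that DNA inside your holes.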